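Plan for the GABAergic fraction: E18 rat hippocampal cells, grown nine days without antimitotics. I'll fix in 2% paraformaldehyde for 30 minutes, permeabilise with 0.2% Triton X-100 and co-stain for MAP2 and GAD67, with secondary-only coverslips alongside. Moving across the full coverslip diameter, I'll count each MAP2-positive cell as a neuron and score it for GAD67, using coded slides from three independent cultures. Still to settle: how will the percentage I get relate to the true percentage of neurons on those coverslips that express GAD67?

Without antimitotics, astrocytes will have multiplied by day nine, which would pull the percentage down if I used total nuclei as the denominator. That would only matter here if glia were counted as neurons, and astrocytes have little or no MAP2 compared with the bright somata and dendrites of neurons. They therefore drop out of both counts. GAD67 is detectable in cell bodies at this age, and this fixation and permeabilisation suit both antigens. Crossing the full diameter samples centre and edge, while coding and the secondary-only coverslips keep scoring consistent. My percentage should closely estimate the true GAD67-positive fraction of neurons, within sampling error. I'll report the mean and spread across the three cultures.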